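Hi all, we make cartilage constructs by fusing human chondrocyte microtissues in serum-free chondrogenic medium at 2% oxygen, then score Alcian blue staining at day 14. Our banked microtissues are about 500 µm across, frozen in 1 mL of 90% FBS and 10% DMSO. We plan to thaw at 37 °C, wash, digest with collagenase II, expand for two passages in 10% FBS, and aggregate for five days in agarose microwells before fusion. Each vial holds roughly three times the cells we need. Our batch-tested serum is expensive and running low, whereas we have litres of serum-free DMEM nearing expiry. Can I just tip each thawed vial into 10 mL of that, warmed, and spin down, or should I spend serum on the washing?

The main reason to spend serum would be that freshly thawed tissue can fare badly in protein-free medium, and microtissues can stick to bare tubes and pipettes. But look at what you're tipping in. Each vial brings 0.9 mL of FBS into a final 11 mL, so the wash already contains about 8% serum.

That is still a sudden fall from 90%, and I can't assume that every freshly thawed cell will tolerate it. Suppose some die, most plausibly on the outside, where the change arrives first. Where do they end up?

If you fused these microtissues intact, their surfaces would become the joints of the construct, and dead cells trapped there could affect the staining. But you digest them. Collagenase releases the cells from their matrix, dead ones fail to attach, and medium changes carry them away. The microtissues you eventually fuse are built afresh from cells that have grown through two passages, so none of the thawed surfaces reaches the construct.

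That leaves yield as the cost of a rougher wash, and you can lose about two thirds of each vial before running short. The dilution also does its main job, bringing DMSO down to about 0.9%, and aggregates this large pellet readily. Properly stored DMEM nearing expiry is fine for a few minutes of washing.

Go ahead and tip each vial into 10 mL of the warmed serum-free DMEM, spin gently and digest. I'm confident that suits this workflow, and your batch-tested serum is better spent on the expansion.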